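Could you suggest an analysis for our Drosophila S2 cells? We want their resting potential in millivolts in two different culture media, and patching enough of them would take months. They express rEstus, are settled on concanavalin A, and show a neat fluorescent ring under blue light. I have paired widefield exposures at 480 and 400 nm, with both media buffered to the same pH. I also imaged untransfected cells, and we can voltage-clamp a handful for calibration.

The two excitation wavelengths can show different pools of sensor. Your ring is the surface pool, but its dark center may conceal vesicles that light up at 400 nm regardless of membrane potential. Averaging entire cells would give each its own depolarizing error, which untransfected cells cannot correct because they lack sensor.

1. Use exposures taken after about a second of illumination.
2. Select only the narrow ring in the 480 nm frame. This choice matters most.
3. View that selection at 400 nm and erase parts touching vesicles.
4. Average those same pixels in each frame, subtract each background, and form R = F480/F400.
5. Process clamped S2 cells identically, matching optics and bath pH. Fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)] and read voltages from the sloping part.

The case for rings is qualitative and comes from human cells, so test it in yours. Individual calibration curves should almost overlap, and a ring needs tightening if adding interior pixels reduces R.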